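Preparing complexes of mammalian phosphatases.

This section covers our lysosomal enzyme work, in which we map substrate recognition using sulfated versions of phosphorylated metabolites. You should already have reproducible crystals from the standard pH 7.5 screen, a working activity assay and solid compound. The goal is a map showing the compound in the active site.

Charged analogues can bind about a hundred times less tightly across 2.5 pH units, so mother liquor soaks may fail even where substrate binds.

1. Measure IC50 at fixed substrate from pH 7.5 to well below the activity optimum, because evidence from other enzymes is sparse.
2. Soak at the most inhibitory pH the crystals can bear, since affinity governs occupancy.
3. Use fresh, concentrated buffer to prevent drift, and nearly saturating compound to fill the site.
4. Carry the same pH, buffer and compound concentration into the cryoprotectant, so the ligand stays bound.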